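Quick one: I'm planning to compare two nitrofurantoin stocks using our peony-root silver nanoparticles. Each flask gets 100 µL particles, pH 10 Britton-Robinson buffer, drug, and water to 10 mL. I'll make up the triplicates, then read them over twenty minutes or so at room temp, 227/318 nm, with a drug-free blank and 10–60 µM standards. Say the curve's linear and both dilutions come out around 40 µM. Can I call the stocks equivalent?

The detail that catches my eye is nitrofurantoin sitting at pH 10. Its pKa is about 7.2, so it will be almost entirely the anion, and it is less stable in alkali, where it gradually hydrolyses. If it broke down appreciably while the flasks waited, those read last could differ from those read first, and that could create or hide a difference between the stocks.

For that to matter, though, a sizeable fraction would have to disappear within your reading window. The ionisation is immediate and identical in samples and standards, so the calibration covers it. Hydrolysis in a mildly alkaline buffer at room temperature is much slower, with substantial loss taking roughly many hours or longer. Over twenty minutes, I'd expect a few percent at most, and probably less. Both sets of samples and the standards also sit in the same buffer for similar times, so most of that small loss cancels. It would be a concern for flasks left overnight, but it isn't one on your schedule.

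The rest of the comparison is straightforward. A reading of 40 µM lies well inside your linear range, so the two aren't agreeing merely because the quenching has saturated. They also share the same particles, blank and curve, which means that a modest calibration error would move both results together.

So yes, provided you diluted them by the same factor and the triplicates agree closely, you can call the stocks equivalent in nitrofurantoin concentration, within the precision of the assay. Multiply 40 µM by the dilution factor to get each stock's concentration, and report the two means with their difference and its confidence interval, which shows how close the match is. If the replicates scatter by only a percent or two, you can comfortably use the stocks interchangeably for work that tolerates a difference of about 5–10%.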